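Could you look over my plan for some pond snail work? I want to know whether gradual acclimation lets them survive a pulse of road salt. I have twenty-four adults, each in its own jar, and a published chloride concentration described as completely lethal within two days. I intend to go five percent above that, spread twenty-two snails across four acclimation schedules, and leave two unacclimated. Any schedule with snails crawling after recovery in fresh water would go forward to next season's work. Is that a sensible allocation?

Choose your most promising schedule and randomize twelve snails to it and twelve to no acclimation. Handle them alike and expose them together. That change matters most, because your present design works only if unacclimated survival really is near zero.

Begin by looking up how many unacclimated snails the authors tested near that concentration, in water like yours. With n tested and none surviving, the one-sided 95% upper bound on survival is 1 − 0.05^(1/n). One death leaves it at 95%, three at 63%, and six at 39%. Different stock and water add further doubt. If no count appears, regard the claim as unverified. Your extra five percent settles nothing, as a slightly stronger dose could still leave half alive. How often such claims fail is poorly known, so an unacclimated run in your own jars is the best check.

Next, work out what you can detect. For 80% power at two-sided 5% significance, allow 16p(1 − p)/d² + 2/d snails per group, with p the average survival and d the gap between groups. If acclimation gives 80% survival, you need about 15 per group against a 20% baseline, and nearly 50 against a 50% baseline. Twelve each can therefore reveal only a very large benefit. Collect more if you can, and keep at least six per group.

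Before exposure, choose an injury measure for both groups, such as a tissue damage score. Crawling snails can be injured internally.

Afterwards, compare the concurrent groups by Fisher's exact test and give the raw counts. A few acclimated survivors beside one or two dead controls would leave the question open. If you also use the published baseline, confirm that your conclusion stands at its upper bound. You can consider trimming controls later, once many recent ones have consistently died in your setup.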